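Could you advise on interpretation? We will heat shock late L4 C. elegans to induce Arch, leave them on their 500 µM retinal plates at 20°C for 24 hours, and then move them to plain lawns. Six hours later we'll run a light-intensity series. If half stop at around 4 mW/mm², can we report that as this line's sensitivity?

Your test follows removal of a cofactor, which can make a tool look weaker than it is. For that to happen through missed loading, though, the supply must fail before the protein builds up. Worms taken off retinal at heat shock show essentially no paralysis, probably because free retinal runs low within about 6 hours and Arch needs about 12 to work fully.

Yours will feed for the entire 24 hours after induction, so Arch will have accumulated and loaded before the move. In that state it keeps working for at least a day without further retinal. Run the series as planned, and report the value with its time after induction.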